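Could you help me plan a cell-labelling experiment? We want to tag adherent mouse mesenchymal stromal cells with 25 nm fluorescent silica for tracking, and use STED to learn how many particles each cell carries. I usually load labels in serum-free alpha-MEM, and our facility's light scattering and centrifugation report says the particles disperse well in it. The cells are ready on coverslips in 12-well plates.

The main change I recommend is loading with serum. Your facility tested particles in liquid, but on cell surfaces without serum they can form agglomerates micrometres wide. These overload STED detectors at the power needed to see single particles, and software cannot divide them.

1. Make a fresh suspension at roughly 1.2 µg/mL in alpha-MEM with 10% fetal bovine serum.
2. Give each well 1 mL for five hours in the incubator, then wash twice and fix.
3. Examine a trial coverslip, as these conditions are not established for your cells. Proceed if spots are distinct, and try less silica if large clumps appear. Repeating the light scattering won't settle this, because serum proteins mask particles this small.
4. Test for membrane damage by lactate dehydrogenase release.
5. Deconvolve whole-cell stacks, segment with Otsu thresholds and watershed, and keep objects enclosed by the labelled membrane.

Describe the result as objects per cell after loading with serum. One spot can conceal several 25 nm particles, so the true particle load may be many times higher.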